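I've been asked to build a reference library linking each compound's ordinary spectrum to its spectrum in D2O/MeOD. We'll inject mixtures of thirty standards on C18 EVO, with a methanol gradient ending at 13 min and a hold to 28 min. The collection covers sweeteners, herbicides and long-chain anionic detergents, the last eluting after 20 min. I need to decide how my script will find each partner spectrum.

Nearest retention time is tempting, but it would treat two elution regimes as one. Compounds driven off by a fast gradient mostly keep their times when the eluent is changed. Those left to come off isocratically need not. Probably the gradient covers up solvent differences, though I have no established mechanism to calculate from.

My detergents belong to the second group. A nearest-time rule could attach background spectra to them, or leave their entries blank, and every library user would inherit the error.

The fact to build in is empirical: in D2O/MeOD, surfactants with a polar head and long apolar tail can advance from the hold by up to about 10 min, bunching into sharper peaks near the gradient's end. So I'll write two rules. Gradient compounds start with ±0.4 min. All hold compounds, including any that turn out not to move, get acquisition and search windows from 11 min to past their ordinary time. I'll accept partners on calculated exchanged mass and corresponding fragments, then plot the two sets of times before tightening either rule.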